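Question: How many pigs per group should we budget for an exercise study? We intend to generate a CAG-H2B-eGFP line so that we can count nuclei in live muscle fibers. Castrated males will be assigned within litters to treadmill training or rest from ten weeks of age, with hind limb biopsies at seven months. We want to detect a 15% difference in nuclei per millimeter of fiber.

Best answer: Any sample size assumes that your label leaves the animals unchanged, yet yours is a working cell component, driven hard in every organ. Overproducing such a protein can cause delayed disease, and replication cannot remove a problem that every subject carries.

In pigs, CAG-H2B-eGFP can be followed by severe nerve degeneration, lameness and ataxia at three to five months, despite normal cells and newborns. The amount of fusion protein is probably to blame. Onset would fall during training, so you could lose both groups before biopsy, or mistake muscle changes secondary to nerve damage for a poor response to exercise.

Build the line as a heterozygous IRES-H2B-eGFP knock-in in the 3′ untranslated region of ACTB, without adding a promoter or disturbing the actin coding sequence. That yields healthy breeding stock at roughly half the brightness in cultured cells. Mature muscle makes relatively little beta-actin, so confirm that GFP matches DAPI in frozen muscle sections. Once gait has stayed normal well beyond five months, estimate the between-pig variance from those animals and calculate your group size from that.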